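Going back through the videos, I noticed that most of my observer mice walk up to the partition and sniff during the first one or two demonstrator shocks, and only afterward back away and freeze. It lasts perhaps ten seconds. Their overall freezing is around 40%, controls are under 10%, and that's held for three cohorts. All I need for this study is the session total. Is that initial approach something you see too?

That initial approach is normal in observational fear, and nothing you describe needs fixing. A mouse will commonly orient to and investigate a distressed neighbor before withdrawing and freezing, and observer freezing usually builds over successive shocks. With about 40% against under 10% in controls across three cohorts, your assay is working well.

Keep scoring the session total exactly as you have been, with the approach left in. Ten seconds is only about 4% of a four-minute shock period, and less of a longer one, so trimming it would change little and break comparability with your earlier cohorts.

Do hold on to the videos. If a future treatment lowers freezing, time spent at the partition can help you judge whether those mice ignored the demonstrator or kept investigating it. For this study, carry on as planned.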